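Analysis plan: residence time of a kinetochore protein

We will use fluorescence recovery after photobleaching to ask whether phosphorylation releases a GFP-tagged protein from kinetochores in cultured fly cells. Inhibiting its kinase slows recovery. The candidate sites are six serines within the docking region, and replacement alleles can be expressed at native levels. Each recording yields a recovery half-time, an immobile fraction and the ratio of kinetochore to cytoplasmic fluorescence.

The first imaging round will include the wild type, an alanine mutant of the conserved kinase-consensus serines, overlapping pairs from that subset, its glutamate counterpart and the six-alanine allele. Every allele will be analysed regardless of the six-alanine result.

Alleles will be treated as separate categories, each compared with the wild type with correction for multiple testing. We will not fit a trend against alanine number. Additional substitutions could weaken docking and restore rapid exchange without phosphorylation, so the slowest recovery may belong to a partial mutant.

Retention will be defined as slower or less complete recovery together with increased kinetochore enrichment. The allele with the strongest retention will be retested in fresh cultures. Relief by matching glutamates will support regulated release, but failed relief will be inconclusive.

Normal recovery of the six-alanine protein alone will not be reported as showing that phosphorylation is dispensable. Because bypass has little direct evidence behind it, we will test it by inhibiting the kinase. A bypassing allele should keep exchanging quickly while the wild type slows.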